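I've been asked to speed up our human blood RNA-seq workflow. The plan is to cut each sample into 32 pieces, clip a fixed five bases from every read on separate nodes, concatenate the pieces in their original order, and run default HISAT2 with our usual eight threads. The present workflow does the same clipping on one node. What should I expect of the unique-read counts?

Scattering the data makes me ask whether any scattered step has a memory, because its output would then depend on which records travel together. HISAT2 does have one, for splice sites. When separate copies each align a piece, some multimapped reads come out as unique, probably because each copy lacks junctions that would offer another location.

That requires the aligner itself to run separately on the pieces. Here only the clipping does, and removing five bases from one read depends on no other read. After concatenation, a single HISAT2 process receives the same reads in the same order as it does now.

I expect the unique counts to stay the same, apart from any ordinary variation between runs. I'll build the workflow as proposed.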